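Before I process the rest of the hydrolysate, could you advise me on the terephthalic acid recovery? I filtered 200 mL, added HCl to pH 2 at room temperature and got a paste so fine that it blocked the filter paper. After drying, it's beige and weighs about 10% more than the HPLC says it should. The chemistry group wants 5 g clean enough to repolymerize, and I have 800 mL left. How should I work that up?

Clean the solution first, then precipitate hot and slowly. Cold, fast acidification gives fines that trap salt, water and protein, which probably explains your paste, color and extra mass. MHET also coprecipitates, so check for it by HPLC. Trial this on 100 mL:

1. If MHET is present, add NaOH to pH 12 to 13 and hold at 70 °C until it disappears, typically within an hour or two.
2. Adjust to pH 8, heat to 90 °C for 15 minutes, and filter off coagulated protein.
3. Stir with 2 to 5 g/L activated carbon for 30 minutes, then filter to 0.45 µm. Repeat if colored, checking terephthalate losses.
4. In a hood, add 2 M HCl over 30 to 60 minutes at 85 °C, stirring, to pH 2. Hold hot for an hour and cool slowly to coarsen the particles.
5. Vacuum filter or centrifuge. Reslurry in hot deionized water until the washings are chloride-free by silver nitrate.
6. Dry at 100 °C to constant weight.

Aim for 6 to 7 g by HPLC going in, and redissolve your first crop in NaOH to include it. Ask the chemists for their purity limits, especially ash. If the product stays beige, repeat the carbon treatment and precipitation, or have them recrystallize it from dimethylacetamide.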